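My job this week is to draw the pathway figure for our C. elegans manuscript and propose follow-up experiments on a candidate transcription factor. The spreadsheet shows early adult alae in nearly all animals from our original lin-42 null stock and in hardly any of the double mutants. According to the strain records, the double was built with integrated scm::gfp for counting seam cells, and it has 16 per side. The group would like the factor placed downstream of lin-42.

The arrow depends on the second mutation being what removed the alae. But these strains also differ by scm::gfp, and that array alone can almost wipe out precocious alae in a lin-42 null. I could be looking at this same spreadsheet if our factor did nothing. The 16 seam cells don't reassure me, because suppressed animals keep that number.

I need the double mutant without the array. I'll cross it out, then grow single and double mutants, each with and without the reporter. Including the marked single matters because the evidence for interference comes from just one allele.

All four get ample food and low density, with over four times as many eggs as I need to allow for early arrest. After verifying the L3 molt landmark, I'll grade at least 20 each by DIC and compare any-alae and complete-alae fractions with Fisher's exact test.

If the unmarked double loses alae relative to the unmarked single, we have a genetic interaction worth pursuing. Until then, I'm leaving out the arrow and holding the follow-up orders.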